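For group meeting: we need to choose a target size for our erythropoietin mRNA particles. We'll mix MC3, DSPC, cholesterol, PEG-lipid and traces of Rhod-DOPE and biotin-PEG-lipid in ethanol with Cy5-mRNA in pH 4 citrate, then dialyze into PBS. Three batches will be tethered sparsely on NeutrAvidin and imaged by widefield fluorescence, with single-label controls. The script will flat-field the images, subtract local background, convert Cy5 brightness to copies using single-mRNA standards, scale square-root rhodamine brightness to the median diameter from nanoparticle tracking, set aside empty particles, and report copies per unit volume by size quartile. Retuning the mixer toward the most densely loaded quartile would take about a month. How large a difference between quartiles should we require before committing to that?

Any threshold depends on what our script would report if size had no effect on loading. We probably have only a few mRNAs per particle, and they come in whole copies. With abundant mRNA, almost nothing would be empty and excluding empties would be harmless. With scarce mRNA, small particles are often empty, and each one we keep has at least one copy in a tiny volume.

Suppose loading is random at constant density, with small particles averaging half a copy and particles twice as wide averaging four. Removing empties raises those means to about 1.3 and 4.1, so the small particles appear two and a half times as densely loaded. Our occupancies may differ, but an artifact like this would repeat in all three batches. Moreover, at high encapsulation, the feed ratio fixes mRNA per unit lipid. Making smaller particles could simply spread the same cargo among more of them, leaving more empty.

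The size axis needs the same test. What must be true for square-root brightness to give diameter? The dye must stay on the surface, yet these particles have lipid-filled interiors. Rhod-DOPE is also anionic and is present while MC3 is cationic at pH 4, so it could well be captured inside along with the RNA. That does not prove volume scaling, but it makes area scaling unsafe to assume.

If brightness follows volume, a true twofold diameter difference reads as 2.8-fold, and an eightfold volume difference as about 23-fold. Uniformly loaded small particles would then look 2.8 times as dense in every batch, even with the empties restored.

No difference from the present script should trigger retuning. We'll remake the particles with a fluorescent PEG-lipid, whose hydrophilic chain should hold it at the surface, and size from that label, counting empties as zero copies. As a judgment of what a month is worth, we'll retune only if a twofold advantage remains in all three batches.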